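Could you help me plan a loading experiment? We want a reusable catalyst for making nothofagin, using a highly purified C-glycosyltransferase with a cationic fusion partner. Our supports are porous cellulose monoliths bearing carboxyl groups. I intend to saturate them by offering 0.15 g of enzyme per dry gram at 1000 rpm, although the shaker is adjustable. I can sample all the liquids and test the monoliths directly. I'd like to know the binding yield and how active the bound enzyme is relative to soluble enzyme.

Build the experiment around paired protein and activity assays. Expect activity depletion alone to give about double the binding yield and half the relative activity that protein depletion gives, even if a monolith-free control is perfectly stable.

First, determine both totals in the feed (P₀, A₀) and in the remaining liquid plus rinses (P₁, A₁). Zero the protein assay on buffer shaken with a monolith, and check that nothing has precipitated. Measure the rinsed monolith's activity, A_obs, under identical assay conditions.

Next, calculate protein yield, (P₀ − P₁)/P₀, and effectiveness, A_obs/[(P₀ − P₁) × A₀/P₀]. Compare activity per milligram before and after, alongside the control. If it has declined, publish the protein yield together with (A₀ − A₁)/A₀, labeled apparent, and say that effectiveness refers to bound protein. Otherwise, either yield is fine.

Slower shaking lessens the decline, which for one such enzyme is smaller at 500 rpm than at 1000 rpm. There is thin evidence, though, that faster shaking makes the more active catalyst. Try both speeds, and keep the one giving more activity per gram of monolith.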